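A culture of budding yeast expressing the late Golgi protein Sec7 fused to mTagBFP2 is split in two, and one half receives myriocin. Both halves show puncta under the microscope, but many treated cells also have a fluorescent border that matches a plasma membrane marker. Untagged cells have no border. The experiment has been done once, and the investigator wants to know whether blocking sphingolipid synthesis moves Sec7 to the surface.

**Question 1. Why do these observations fail to establish movement?**

Many mTagBFP2 fusions show artifactual plasma membrane signal in some experiments and look normal in others, which can mimic a drug response. The controls exclude autofluorescence and locate the border, but they leave the effect of the tag untested.

**Question 2. Which experiment should come next?**

The investigator should exchange mTagBFP2 for GFP while holding promoter, linker, terminus and copy number constant. Both strains are then imaged together, with and without myriocin, on three or more separate days. The share of cells with borders is scored by day, because pooling would hide a signal that comes and goes.

**Question 3. How should each outcome be reported?**

Borders that reproducibly follow myriocin with GFP as well support relocalization. Borders unique to mTagBFP2 indicate a probable tag artifact, although the puncta may still be valid and should be checked separately. Before that test, the border is only a suspected artifact, since the evidence against the tag is qualitative and any particular border could be real.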